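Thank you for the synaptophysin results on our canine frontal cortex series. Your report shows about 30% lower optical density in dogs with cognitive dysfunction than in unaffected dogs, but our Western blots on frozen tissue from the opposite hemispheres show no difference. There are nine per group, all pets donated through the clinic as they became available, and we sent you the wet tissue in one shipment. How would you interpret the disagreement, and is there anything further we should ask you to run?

My first suspicion is a difference in fixation time, so I wouldn't yet interpret the 30% as synapse loss. Because the dogs were collected gradually and shipped together, their wet tissue spent different periods in formalin, which can weaken synaptophysin staining, while the frozen tissue was spared. If the affected dogs tended to be collected earlier, that could explain both results.

Please send us each dog's collection date, fixative, age and postmortem interval. We can plot optical density against fixation time within each group and see whether the difference survives adjustment, checking staining batch too. If the groups barely overlap in fixation time, statistics cannot separate the effects, and I would favour the blots.

If staining does track storage, ask us to test stronger antigen retrieval on the oldest and newest cases, then restain all eighteen together, although recovery may be incomplete.

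If it doesn't, the loss may be real but confined to particular layers and diluted in a homogenate, especially one containing variable amounts of white matter. We would then measure by layer and add a second presynaptic marker, such as synapsin. At your end, check that the sampled regions match and run a lysate dilution series with total protein normalisation, since synaptophysin is abundant and saturated bands could easily hide a 30% difference.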